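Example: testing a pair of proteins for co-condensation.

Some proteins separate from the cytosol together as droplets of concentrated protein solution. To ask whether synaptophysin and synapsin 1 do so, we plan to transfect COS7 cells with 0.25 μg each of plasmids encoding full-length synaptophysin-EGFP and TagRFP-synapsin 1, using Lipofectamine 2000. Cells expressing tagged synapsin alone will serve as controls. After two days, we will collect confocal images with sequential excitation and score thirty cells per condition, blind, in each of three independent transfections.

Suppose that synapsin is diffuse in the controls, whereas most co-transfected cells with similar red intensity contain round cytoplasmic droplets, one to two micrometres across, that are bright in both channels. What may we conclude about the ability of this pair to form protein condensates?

Synaptophysin crosses the membrane four times. It is inserted into the endoplasmic reticulum as it is made and remains in a lipid bilayer wherever it travels, so it cannot dissolve in a droplet of protein solution. Synapsin, by contrast, is a soluble protein that associates with itself and with vesicle surfaces.

Green fluorescence throughout a droplet therefore implies that there is membrane inside it. Could the droplet be a cluster of small synaptophysin-bearing vesicles gathered by synapsin? Such vesicles would be roughly 50 nm across, well below the confocal resolution of about 250 nm, and hundreds packed together would look like one smooth, round body, bright in both channels. The control does not exclude this, because omitting synaptophysin also removes those vesicles. Nor would fusion or recovery of synapsin fluorescence after bleaching, since vesicle clusters can themselves behave as liquids.

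We may conclude that synaptophysin causes synapsin to gather into shared structures at expression levels where it is otherwise diffuse. We cannot conclude that the pair forms a condensate of proteins alone. The structures are most probably vesicle clusters held together by synapsin, which may involve phase separation but with membranes as a component.

To establish what they contain, we should locate the fluorescent droplets by correlative light and electron microscopy. A protein-only condensate would have a membrane-free interior, whereas here we expect closely packed vesicles.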